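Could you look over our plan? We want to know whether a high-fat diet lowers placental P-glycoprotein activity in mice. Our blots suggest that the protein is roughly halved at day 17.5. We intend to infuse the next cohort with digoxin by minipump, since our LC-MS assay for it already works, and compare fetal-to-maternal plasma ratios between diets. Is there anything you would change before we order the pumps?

Replace digoxin with paclitaxel. Halving P-gp activity should raise the paclitaxel ratio by about 75%, but the digoxin ratio by under 20%, which is easily missed.

Mouse placental P-gp sits between two syncytial layers joined by gap junctions. Digoxin is narrow and crosses membranes poorly, so it appears to travel through the junctions and miss the pump. Bulky, lipophilic paclitaxel takes the membrane route.

Start at about 3 µg/h subcutaneously for 48 hours, ending on day 17.5, and verify a plateau. Your assay should quantify 0.2 ng/mL, because fetal concentrations will be only a few percent of maternal ones.

Diet could also alter protein binding, so run equilibrium dialysis on maternal and fetal plasma from both groups. Multiply each total ratio by the fetal unbound fraction divided by the maternal one.

Finally, quantify MDR1A and MDR1B in the labyrinth. The bypass is inferred from limited evidence, so include knockout or inhibitor controls to confirm that your ratio responds to P-gp.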